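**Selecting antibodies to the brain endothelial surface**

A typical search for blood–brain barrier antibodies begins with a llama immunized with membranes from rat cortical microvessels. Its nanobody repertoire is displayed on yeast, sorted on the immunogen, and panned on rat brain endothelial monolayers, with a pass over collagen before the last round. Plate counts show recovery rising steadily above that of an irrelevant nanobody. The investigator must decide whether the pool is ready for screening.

Calling this pool cell-specific could mean screening mostly extracellular matrix binders. Microvessel membranes carry matrix and monolayers deposit it, so these clones also outperform an irrelevant control. Collagen lacks most matrix antigens, and one late pass probably removes few of them.

Restart from the sorted pool and subtract on the target cells' own matrix in every round. Culture 90% confluent cells for 4–6 days with a tolerated dose of 500 kDa dextran sulfate. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and verify that matrix remains. Rock induced yeast on blocked matrix for two hours at 4°C in PBS with 1% BSA. Transfer unbound yeast and two washes to blocked live cells for two hours, wash three times, and regrow only the cell-bound yeast.

Count recovered over applied yeast on each substrate. Screen when cell recovery far exceeds both matrix recovery and the control, and confirm soluble clones on live cells and sections. The benefit of subtraction alone remains unmeasured, though a parallel unsubtracted arm would reveal it.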